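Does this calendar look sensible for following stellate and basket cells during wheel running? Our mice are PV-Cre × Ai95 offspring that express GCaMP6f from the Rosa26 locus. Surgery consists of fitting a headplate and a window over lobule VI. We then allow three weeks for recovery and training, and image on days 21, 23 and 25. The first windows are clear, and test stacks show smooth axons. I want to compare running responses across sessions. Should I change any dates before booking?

Rushing these recordings into the first ten days would cost you recovery and training time for no benefit. Your calendar is fine.

An early deadline matters when cerebellar interneurons lie near an AAV-hSyn-D3cpv injection. Those cells are bright by days 3–4, but may stay usable only until roughly day 6, or day 12 with mannitol. In that preparation, you would train beforehand and count backward from the deadline, because a three-week wait can outlast the cells.

Your indicator comes from an inherited transgene, and the surgery delivers no virus. The cells were already expressing it before the window went in, so surgery starts no such countdown. There is also no virus for mannitol to disperse.

Let the mice recover, habituate them gradually to head fixation and the wheel, and record on days 21, 23 and 25. Keep laser power modest and settings consistent. Take a reference stack each time to match cells and check window quality as usual, then compare each cell's responses at similar running speeds, accounting for cells being grouped within mice.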